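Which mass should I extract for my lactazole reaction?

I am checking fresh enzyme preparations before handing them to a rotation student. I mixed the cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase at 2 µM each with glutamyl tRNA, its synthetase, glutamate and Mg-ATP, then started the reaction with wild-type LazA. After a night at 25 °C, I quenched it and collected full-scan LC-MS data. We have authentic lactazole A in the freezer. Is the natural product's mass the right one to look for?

Yes, extract native lactazole A at m/z 701.20 for the doubly charged ion, using a window of about 0.1 m/z. Its neutral mass is the natively modified precursor minus the leader amide minus 18.011 Da.

That prediction would need changing if the enzymes had gone in at different times. When azoles are installed first and dehydration finishes without the pyridine synthase, all five free serines lose water, and the main product is 18 Da light. When dehydratase and synthase arrive together after the azoles, it is 18 Da heavy. Your precursor met every enzyme from the first minute, which is the arrangement that gives the native compound, so no correction applies.

Finish with the ordinary checks. Glance at 692.20 and 710.21, where you should see traces at most. Extract the leader amide to confirm cleavage, and scan about 100 m/z either side of the 4+ precursor for unfinished material. If your peak matches the freezer standard in retention time and fragmentation, the enzymes are ready for your student.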